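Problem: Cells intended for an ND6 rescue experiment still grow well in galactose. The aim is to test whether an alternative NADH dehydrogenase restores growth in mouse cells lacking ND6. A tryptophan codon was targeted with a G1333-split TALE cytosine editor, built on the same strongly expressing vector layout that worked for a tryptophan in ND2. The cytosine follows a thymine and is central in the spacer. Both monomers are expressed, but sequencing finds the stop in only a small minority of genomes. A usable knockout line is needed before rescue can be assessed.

The likely cause is that the copied layout favours the wrong strand. ND6 is the only mouse mitochondrial protein whose coding sequence lies on the heavy strand. Remaining intact genomes sustain growth, leaving little to rescue.

1. Assign the target strand. A tryptophan stop edits the noncoding strand, which is light for ND6 but heavy for ND2.

2. Design two TALEs per side, giving 14–20 base pair spacers with the target central and few other editable cytosines.

3. Correct the orientation, which matters most. G1333-C goes on the TALE recognizing the strand opposite the cytosine, here the heavy strand. G1333-N goes on the light-strand TALE. From the N terminus, order each monomer as mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

4. Transfect this orientation and its reciprocal, and sequence sorted cells after a week. Evidence for the rule is limited, particularly for light-strand targets, so measure the advantage yourself. It does not cover G1397 splits, zinc fingers or cytosines near the spacer's edge.

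5. Compare all four TALE pairings in the better orientation by whole mitochondrial sequencing. Penalize off-target sites above 5% heteroplasmy.

6. Divide the mean cytosine-to-thymine frequency at non-target positions by the untreated value. The most active pair may be less precise, and unrelated mutations could confound the rescue.

7. If the ratio is high, reduce expression. Place a hammerhead ribozyme between the stop codon and polyadenylation signal, join the monomers with T2A, or do both to approach background. Plasmids carrying both halves may need bacterially expressed DddIA during cloning. Recheck the target, because its editing may drop.

8. Repeat transfection and sorting. A good pair edits roughly half the genomes in one round, and about four rounds approach homoplasmy. Lower expression may require more. Confirm the final genotype before testing rescue in galactose.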